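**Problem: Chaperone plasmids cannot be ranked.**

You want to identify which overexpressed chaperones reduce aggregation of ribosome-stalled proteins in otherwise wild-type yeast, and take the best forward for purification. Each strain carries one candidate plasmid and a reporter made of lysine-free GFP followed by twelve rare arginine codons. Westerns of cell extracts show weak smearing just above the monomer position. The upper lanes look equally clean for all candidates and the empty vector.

**Likely cause:** The reporter provides no aggregate signal to reduce. Lysine removal lets chains escape Ltn1 and receive Rqc2's alanine-threonine (CAT) tails, but does not guarantee detectable aggregates. Lysine-free GFP accumulates poorly, and with this stall its aggregates are invisible in plain extracts. Ranking the low smear would only measure tailed chains.

**Remedy:**

1. Switch to a carrier that stays abundant without lysines. This is the essential repair. Use HA-tagged Protein A ZZ, replacing every lysine with a yeast-preferred arginine codon. Keep the tag and junctions lysine-free.
2. Add a self-cleaving hammerhead ribozyme and in-frame GFP, with no intervening stop. Ribosomes stall at the cut end, which has no poly(A) to encode lysines.
3. Prepare four versions, with and without lysines, each with and without a stop before the ribozyme.
4. Blot the stop controls first. Expect similar carrier-sized bands. A much weaker lysine-free band signals an unsuitable carrier.
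5. Clear lysates at about 1,000 g for five minutes, because aggregates pellet at 16,000 g. Boil in SDS, transfer the whole gel including the stack, and probe for HA.
6. Inspect the lysine-free stalling lane. Expect little sharp monomer, a tailed smear just above that position and a much slower aggregate smear. Its lysine-containing counterpart should be largely degraded. A discrete full-length fusion comes from uncleaved mRNA and is not an aggregate.
7. Check that deleting RQC2 removes both smears.
8. Confirm aggregates in empty-vector cells, and only then compare chaperones, scoring the two smears separately.

**If only tails appear:** Try proteasome inhibition plus immunoprecipitation, remembering that inhibition disturbs the proteostasis you are studying. Inhibition alone will not rescue a lysine-containing reporter. If deleting LTN1 is acceptable, ordinary reporters suffice.

**Limits:** Support for this design is qualitative. Misfolding of lysine-free GFP is only a possible explanation, and the effects of carrier and stall trigger have not been separated. Keep ZZ and the ribozyme together, and pilot any alteration.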